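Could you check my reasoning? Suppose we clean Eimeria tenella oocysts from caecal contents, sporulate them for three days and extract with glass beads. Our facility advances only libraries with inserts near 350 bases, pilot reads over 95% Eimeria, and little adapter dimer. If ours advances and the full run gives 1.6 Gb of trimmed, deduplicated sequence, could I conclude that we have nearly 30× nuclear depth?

You would be crediting a whole total to one contributor, which fails when something else supplies much of it. Virologists can likewise overcount HIV particles from total Gag protein, probably because their assay also detects unassembled Gag.

Young oocyst preparations can give almost no parasite reads, probably because host and bacterial DNA survives cleaning, and so they benefit from about five weeks in dichromate at room temperature. But that problem needs a large foreign share, and your facility's pilot caps it at 5% in this very library.

So yes, you could. Dividing 1.6 Gb by 53 Mb gives 30×, or about 27× after allowing for unmapped reads and 6% organellar DNA. Use the usual calculation, with no need for an aged preparation.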